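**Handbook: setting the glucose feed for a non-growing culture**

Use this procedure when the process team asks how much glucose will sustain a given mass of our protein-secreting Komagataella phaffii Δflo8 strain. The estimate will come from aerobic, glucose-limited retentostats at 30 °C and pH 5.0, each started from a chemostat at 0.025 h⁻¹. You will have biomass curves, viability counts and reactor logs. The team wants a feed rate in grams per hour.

1. **Schedule the switch for chemostat day 12 before you inoculate.** Simply waiting for at least five volume changes sets no upper limit. Holding this strain until day 18 nearly doubles its retentostat maintenance and decreases viability and biomass yield. Day 12 works, though it is not an established optimum.

2. **Give all replicates that same duration.** Cultures at steady state are not necessarily interchangeable. Agreement among equally late runs is no reassurance, because they can all have high maintenance.

3. **Check the logs and analyze late switches separately.** Averaging them in would carry their extra glucose demand into the feed estimate.

4. **Fit maintenance from viable biomass accumulation in each punctual run.** Total dry weight includes dead cells, which need no feeding.

5. **Multiply mean maintenance by the target viable biomass.** Grams of glucose per gram of cells per hour, multiplied by grams of cells, gives the hourly maintenance feed. Any inflation of the coefficient passes straight into this figure.

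6. **Send the chemostat duration with the answer.** Specify the 12-day start as part of the process.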